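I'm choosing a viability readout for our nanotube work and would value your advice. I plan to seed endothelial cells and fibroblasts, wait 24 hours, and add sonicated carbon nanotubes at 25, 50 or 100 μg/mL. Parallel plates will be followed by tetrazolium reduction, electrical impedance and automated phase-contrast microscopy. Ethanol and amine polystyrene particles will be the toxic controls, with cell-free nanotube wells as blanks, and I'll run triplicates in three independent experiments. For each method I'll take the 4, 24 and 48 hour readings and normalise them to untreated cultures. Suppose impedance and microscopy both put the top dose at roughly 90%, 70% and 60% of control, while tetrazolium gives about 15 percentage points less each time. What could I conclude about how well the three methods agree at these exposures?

Let's follow a cell through the experiment. It attaches and spreads for a day, then nanotubes begin settling onto it. Over the following hours it takes some up and may slow its metabolism, loosen its grip or divide less often. Impedance senses its attachment and coverage, microscopy sees its presence and shape, and tetrazolium measures its reducing activity during a further incubation.

Could we miss an injury and recovery between readings? We could miss a brief episode, but the nanotubes remain on the cells, and all three methods show a steady decline relative to control. More importantly, we are comparing methods at matched times, so an unseen dip would not alter their agreement at those times. The dye incubation adds a small lag, but a few hours cannot explain 15 points late on, when the response changes by only 10 points in a day.

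Now our cell makes formazan, which nanotubes can bind, particularly the insoluble MTT product. Cell-free blanks correct for nanotube absorbance and direct dye reduction, but not for that loss. Losing roughly a fifth of the signal would explain the gap, which is plausible. So is a living cell simply reducing less dye. Either would explain the disagreement without changing its measured size, and adding nanotubes to preformed formazan would help distinguish them.

We can conclude that, at 100 μg/mL and these three times, impedance and microscopy agree closely, while tetrazolium shows the same trend but reads consistently lower, at about 75%, 55% and 45%. Its values are therefore not interchangeable with theirs, and the gap does not establish extra death or greater sensitivity. We would reasonably choose impedance backed by microscopy, remembering that 60% of control can reflect slower growth as well as cell loss, and checking the lower doses separately.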